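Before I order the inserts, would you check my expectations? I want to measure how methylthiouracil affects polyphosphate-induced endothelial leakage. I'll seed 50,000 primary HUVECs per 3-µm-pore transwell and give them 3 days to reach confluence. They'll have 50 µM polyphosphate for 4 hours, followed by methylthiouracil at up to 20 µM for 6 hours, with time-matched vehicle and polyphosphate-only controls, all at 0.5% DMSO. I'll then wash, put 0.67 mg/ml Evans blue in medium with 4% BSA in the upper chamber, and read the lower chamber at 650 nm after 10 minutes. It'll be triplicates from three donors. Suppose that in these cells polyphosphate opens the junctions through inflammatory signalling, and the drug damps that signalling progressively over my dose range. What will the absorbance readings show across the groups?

Over three days, the HUVECs spread across the filter and form junctions. During four hours of polyphosphate, inflammatory signalling makes them contract and loosen those contacts. They then spend six hours with drug or vehicle, which is enough time for cells whose signalling has been damped to relax and rebuild junctions.

One question is whether the cells would reseal anyway during that wait, particularly if polyphosphate is removed or degraded. Recovery would have to be nearly complete to hide the drug's effect. Inflammatory activation sustained for four hours generally outlasts its trigger through altered gene expression and secreted mediators, so some narrowing of the difference is more likely than its loss. The time-matched polyphosphate-only wells will show how much leak remains.

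Another is whether methylthiouracil injures the cells. Six hours at no more than 20 µM is a mild exposure for this compound, and the DMSO is matched throughout. More decisively, injured endothelial cells retract or detach, letting more dye through. Toxicity would therefore tend to conceal protection or cause an upturn at the highest dose, and would be very unlikely to mimic a tighter barrier.

The cells finally experience a wash and ten minutes in albumin-rich medium. With warm solutions and gentle handling, that is too brief to undo hours of signalling. The dye is largely albumin-bound and crosses mainly through the gaps that remain, so the measurement still reflects the state of interest.

Absorbance at 650 nm should be lowest in the vehicle controls and highest with polyphosphate alone, falling progressively towards the vehicle value as methylthiouracil rises to 20 µM, without necessarily reaching it. Baselines will vary between donors, but the order should hold. Since the drug follows the stimulus, the fall represents reversal of established leakage, and the inserts can be ordered as planned.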